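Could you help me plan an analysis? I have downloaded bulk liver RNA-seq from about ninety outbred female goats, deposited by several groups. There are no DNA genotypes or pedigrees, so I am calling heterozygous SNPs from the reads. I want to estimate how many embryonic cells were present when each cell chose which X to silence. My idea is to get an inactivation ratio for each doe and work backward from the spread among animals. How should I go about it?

Your cell number depends inversely on the variance, so a few falsely skewed does will pull it down. Some public samples are imbalanced on autosomes as well as the X, even after reference-bias filtering, and their X estimates can look tight and uniform. Pooling, contamination and chimerism are plausible causes, though none is established. Steps 4 and 5 are therefore the ones to protect your answer.

1. Correct mapping bias, require ten reads per allele, and take each gene's deepest SNP. Discard SNPs whose reference fraction, averaged across goats, falls outside 0.40–0.60.
2. Remove pseudoautosomal and escape regions. Among does provisionally at 0.70 or above, these appear as megabase bins averaging under about 0.65. Lower both cutoffs if few does qualify.
3. Convert each reference fraction r to x = max(r, 1 − r). Given at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ between 0.5 and 1.
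4. For every doe, repeat the calling, SNP filtering and fitting, with unchanged thresholds, on the two autosomes nearest the X in length. Check that most estimates fall at 0.50–0.60.
5. Reject any doe with either autosome at 0.60 or more. Plot the three chromosomes against one another to distinguish global imbalance from imbalance on one autosome, but exclude both kinds.
6. For the remaining animals only, read μ as the approximate share of cells with the same active X. Under a simple binomial model, calculate V = mean[(μ − 0.5)²] and N = 0.25/V.

Treat N as a rough effective number, since later sampling and selection of cells also affect the spread. Ratios below 0.60 are poorly resolved, and almost completely skewed does will be missed because their heterozygous sites look homozygous in RNA. Recovering them would take DNA.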